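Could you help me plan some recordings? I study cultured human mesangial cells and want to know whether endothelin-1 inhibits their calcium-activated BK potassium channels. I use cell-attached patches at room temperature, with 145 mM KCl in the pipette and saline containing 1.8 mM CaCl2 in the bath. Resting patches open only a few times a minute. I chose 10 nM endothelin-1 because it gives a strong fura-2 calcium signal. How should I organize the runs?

Put an ionomycin period ahead of the endothelin. Your fura-2 signal means that endothelin alone would stimulate the channels through calcium, possibly hiding inhibition, and your resting openings are too scarce to show a fall.

Keep your present bath, because ionomycin needs external calcium to sustain the elevation. Avoid loading BAPTA, which would quiet the patch further and might interrupt the pathway you are seeking.

1. Check by imaging that 1 µM ionomycin holds calcium high and that endothelin adds nothing to it. The supporting evidence is limited and comes from other cells, so this check matters.
2. Record baseline with the pipette at 0 mV, then apply ionomycin and wait for steady activity.
3. Collect three to five minutes, or longer if segments disagree. Do the same with endothelin plus ionomycin.
4. Find the average number of channels open, NPo, and compute inhibition as 1 − NPo(combined)/NPo(ionomycin alone).
5. Interleave cells given vehicle in place of endothelin to estimate rundown. Track opening amplitude too, since membrane potential is free to move.

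Describe the outcome as inhibition under elevated calcium. Ordinarily, endothelin might merely keep the channels from activating.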